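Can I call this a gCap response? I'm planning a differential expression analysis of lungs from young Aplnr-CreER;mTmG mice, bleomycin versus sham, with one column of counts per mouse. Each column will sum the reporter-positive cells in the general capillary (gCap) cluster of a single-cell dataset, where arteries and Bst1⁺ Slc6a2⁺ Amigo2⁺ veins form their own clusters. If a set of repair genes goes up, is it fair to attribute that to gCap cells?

Yes. Attribution becomes a problem with this driver when all labeled cells are pooled, as in a bulk GFP sort, because it also labels a few arterial and venous cells that share capillary markers. Your counts come only from the gCap cluster. Single-cell clustering separates labeled gCap cells from labeled arterial and venous cells, including after injury, so that minority is already outside your columns. Run your usual pseudobulk comparison with mice as replicates, and report the increase as a gCap response.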